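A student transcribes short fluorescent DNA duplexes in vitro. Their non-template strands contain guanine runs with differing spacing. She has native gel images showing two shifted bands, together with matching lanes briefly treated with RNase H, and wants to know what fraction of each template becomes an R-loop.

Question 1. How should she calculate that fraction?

She should sum both R-loop bands in the undigested lane and divide by all the DNA signal in that lane, measured by exciting the dye directly.

Question 2. Why might the amount removed by RNase H give a different answer?

A displaced strand folded into a stable G-quadruplex can make an R-loop partly resistant. Subtraction misses whatever survives, usually part of the faster band. The shortfall grows with shorter quadruplex loops and gentler digestion, so no single factor corrects it. Evidence varies among laboratories, and she should test her own enzyme and templates with timed digests at 25 °C and 37 °C beside a quadruplex-only marker.

Question 3. What supports calling a surviving band an R-loop?

It should run well above that marker, made by slowly cooling untranscribed DNA in KCl and PEG-200. It should also fail to form when ITP plus GMP replaces GTP, since inosine weakens the hybrid. With 7-deaza-GTP plus GMP, only the slower band should be missing. These tests are indirect, so disagreement calls for checking the band for labelled RNA.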